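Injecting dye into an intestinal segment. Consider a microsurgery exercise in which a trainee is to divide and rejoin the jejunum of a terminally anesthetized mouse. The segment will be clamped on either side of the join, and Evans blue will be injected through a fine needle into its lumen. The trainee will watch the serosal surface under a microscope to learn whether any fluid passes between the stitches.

Evans blue is suitable here. It causes trouble when it is injected beneath the serosa of mouse intestine to identify a draining node, because it spreads too widely through the wall and lymphatics. In this exercise, the dye fills the lumen and reveals a gap by flowing through it, so lymphatic transport plays no part in the reading. Place clean, moist gauze under the join, fill the segment until it is gently distended, and inspect the whole suture line. Add a stitch wherever blue fluid escapes.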